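When a test insists on a property that some real cases lack, its mistakes all fall on those cases.

Take cells given an extra gene for CRY1, a clock protein that represses its own production. They can repress its targets more strongly while containing less total CRY1, possibly through feedback. Keep only clones with more protein, and you bin working ones.

Or take drug binding sites, mapped with an analogue that attaches under light. We expect excess drug to prevent attachment, but with weak, oily drugs a true site may stay labelled, perhaps because both molecules fit. In either field, failing the test doesn't establish absence.

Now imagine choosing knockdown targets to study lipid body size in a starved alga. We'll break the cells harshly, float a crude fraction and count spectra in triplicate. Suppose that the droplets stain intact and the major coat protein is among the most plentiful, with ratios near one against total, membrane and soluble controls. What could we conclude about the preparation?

You may want to declare it a failure. But enrichment is doing the job of extra protein or blocked labelling, and here it rejects a known resident. A ratio compares shares. Contaminants may shrink the protein's share among droplets while shedding raises it elsewhere, though that explanation is untested. We would waste usable material and overlook similar targets.

A real, abundant coat protein can be unenriched everywhere, so keep this preparation. Don't calibrate on its ratio either, since a cutoff near one excludes little. Normalize counts for length and sample total, admit the top tenth on abundance alone, and drop obvious contaminants. The evidence for this ranking is thin, so verify localization, but don't let starvation induction or a hydrophobic anchor overrule it.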